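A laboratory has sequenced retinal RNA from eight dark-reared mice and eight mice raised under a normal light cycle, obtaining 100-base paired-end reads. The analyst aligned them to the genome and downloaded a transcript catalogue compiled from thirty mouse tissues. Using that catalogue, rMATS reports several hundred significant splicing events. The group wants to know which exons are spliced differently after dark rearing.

Start with exons A, B and C. Inclusion produces junction reads AB and BC, while skipping produces AC. With counts normalized by effective length, rMATS estimates inclusion as I/(I + S), where I comes from AB + BC and S from AC.

Suppose the catalogue lists A-B-C, but retina makes only A-C and a transcript ending in B. Then BC is zero, yet AB keeps I positive. If the shorter transcript rises, apparent inclusion rises, and the P value can be tiny although A-B-C does not exist. Such borrowing is a likely, though untested, source of false calls. Extra templates also expose real changes, so the longer list is a mixture that a strict cutoff cannot fully separate.

It follows that each path needs its own evidence:

1. Rerun the same alignments using isoforms supported in either group.
2. Match events by coordinates, allowing swapped path labels, and flag catalogue-only calls.
3. Verify both paths with retinal long reads, or require AB, BC and AC split reads separately, pooling groups.
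4. For each annotation, report unsupported calls divided by significant calls at several minimum read counts.

These checks are not a validated filter, so confirm important events by RT-PCR.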